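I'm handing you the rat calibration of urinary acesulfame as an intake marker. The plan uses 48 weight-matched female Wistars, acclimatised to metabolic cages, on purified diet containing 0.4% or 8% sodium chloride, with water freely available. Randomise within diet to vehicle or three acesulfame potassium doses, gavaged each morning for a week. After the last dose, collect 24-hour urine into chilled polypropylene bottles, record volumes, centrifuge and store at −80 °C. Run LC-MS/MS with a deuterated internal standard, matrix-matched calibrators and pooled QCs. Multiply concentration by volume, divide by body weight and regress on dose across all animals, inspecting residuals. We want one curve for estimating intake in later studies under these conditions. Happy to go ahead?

Acesulfame is well absorbed, undergoes little metabolism and leaves mainly in urine, so daily excretion should closely follow daily dose. The question is whether a twentyfold difference in dietary salt could change either the amount recovered or its measured signal enough to undermine a shared curve.

Rats on 8% salt will drink more and may produce several times as much urine. That would distort a calibration based on concentration, but multiplying by the recorded volume accounts for the dilution. Salt could also alter filtration or tubular secretion. However, for a rapidly eliminated compound with little alternative route out, altered clearance mainly changes plasma exposure and the timing of excretion. After a week of dosing, a full 24-hour interval should recover approximately one absorbed dose on either diet, with carryover from the previous day balancing what remains at the end.

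The mass spectrometer responds to ionised acesulfame, and urinary salts could suppress that signal and mimic lower intake. The deuterated standard should experience nearly the same suppression, with matrix-matched calibrators and pooled QCs providing further protection. Background acesulfame in drinking water, or an interfering urinary compound, could add signal without any dose, but vehicle animals on both diets would reveal it.

Collection losses may be proportionally greater in rats producing less urine, although they are unlikely to dominate a full day's sample. Gavage makes the dose independent of appetite, and acesulfame should be stable during chilled collection and frozen storage. Because doses are randomised within diet, salt is not confounded with dose, and a meaningful difference between diets should appear in the planned residual inspection.

The risk of a misleading pooled curve appears low for later studies using these animals, diets and dosing conditions. With fairly high confidence, the study should go ahead as planned.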